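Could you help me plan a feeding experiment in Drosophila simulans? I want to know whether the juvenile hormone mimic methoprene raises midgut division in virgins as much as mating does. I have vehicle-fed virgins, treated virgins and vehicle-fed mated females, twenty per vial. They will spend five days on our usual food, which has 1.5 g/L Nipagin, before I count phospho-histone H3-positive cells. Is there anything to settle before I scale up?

Settle whether your untreated virgins are really at rest, because both comparisons depend on them. Food in virgin vials can turn slimy with microbes despite preservative, probably because larvae are missing. The stress can multiply gut mitoses, making both methoprene and mating look ineffective however many flies you use.

Hold some virgins under your planned conditions and examine the food each day for a sticky sheen. If it develops, use 3 g/L Nipagin in all three arms and equalise the solvents. That figure is a rule of thumb, so check that your simulans survive and lay normally and that the sheen stays away. Replace the five-day stay with transfers every day or two.

Commit now to dropping slimy vials, record surfaces at each change, and report exclusions per arm. Compare arms using vial means, and show absolute counts.

If the arms look alike and controls are high, repeat with and without slime suppression. Believe a negative answer only when control counts are low, the food is clean and the confidence interval excludes a worthwhile effect.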